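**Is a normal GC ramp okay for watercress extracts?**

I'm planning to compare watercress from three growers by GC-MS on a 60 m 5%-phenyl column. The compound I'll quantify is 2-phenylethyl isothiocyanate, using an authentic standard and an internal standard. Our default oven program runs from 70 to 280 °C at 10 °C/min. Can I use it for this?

Yes. Oven temperature becomes a concern when you quantify sulforaphane, which breaks down to 3-butenyl isothiocyanate inside a hot column. That analysis calls for keeping the oven at 150 °C until the peak has eluted.

Your target, 2-phenylethyl isothiocyanate, is heat-stable and lacks the sulfoxide group lost in that reaction. A long hold would only slow your sequence. Run calibrants and extracts under the same conditions, calculate concentrations from the area ratios to your internal standard, and keep your default ramp.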